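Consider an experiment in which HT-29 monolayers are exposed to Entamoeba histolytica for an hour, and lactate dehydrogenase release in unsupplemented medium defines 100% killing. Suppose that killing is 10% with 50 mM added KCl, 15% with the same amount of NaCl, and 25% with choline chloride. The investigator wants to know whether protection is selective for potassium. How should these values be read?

They leave selectivity undecided. Both control salts protect in this system, for unknown reasons, and near saturation NaCl can rival KCl while being about threefold less potent. Titrate each salt from a few millimolar to 50 mM against no addition. Include potassium sulfate at half the KCl molarity, expressed as potassium concentration. After checking the fits, compare half-inhibitory concentrations and their confidence intervals. Accept selectivity if the two potassium salts are similarly potent and the control curves lie at distinctly higher doses.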